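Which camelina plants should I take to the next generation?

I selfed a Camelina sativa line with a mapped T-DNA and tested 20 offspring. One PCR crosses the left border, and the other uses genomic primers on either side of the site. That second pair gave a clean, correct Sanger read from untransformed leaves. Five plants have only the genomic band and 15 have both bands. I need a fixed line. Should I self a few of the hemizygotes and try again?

You may already have your fixed line. Before sowing anything, sequence the genomic band from the 15 two-band plants.

Camelina is hexaploid. In untransformed DNA, the perfectly matched target can outcompete its homeologs, the related copies in the other subgenomes. In a homozygote, the T-DNA makes both target alleles too long to amplify, and the primers may then copy a homeolog of equal size. Your wild-type read could not reveal this.

Align the three copies and find the bases that distinguish them inside the amplicon. Compare each read with these and with the genomic part of your border product. Target bases support a hemizygote, while consistent homeolog bases indicate a probable homozygote. You expected about five homozygotes, and the chance of none is (2/3)^15, roughly 0.2%.

If you find homeolog reads, move the primers' 3' ends onto distinguishing bases. Check that the suspected homozygotes lose the band while hemizygous siblings keep it.

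If every read matches the target, suspect an abnormal insertion, perhaps with a lethal deletion, and choose another line if you can.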